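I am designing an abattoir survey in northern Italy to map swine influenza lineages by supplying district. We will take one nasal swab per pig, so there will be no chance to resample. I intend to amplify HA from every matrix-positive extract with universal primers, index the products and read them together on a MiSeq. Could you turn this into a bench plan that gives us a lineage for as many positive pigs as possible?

Your choice of primers matters more than your choice of sequencer. With at least one universal HA set, the majority of positive swabs from European pigs yield no dependable Sanger sequence, even when the viral load is high. Your MiSeq libraries would depend on that same amplification step, so I would build them from the pan-HA-SIV pool.

1. Record the matrix Cq of each extract and run lineage-specific multiplex RT-qPCR. It types weak swabs that sequencing cannot, although it misses some viruses with primer or probe mismatches.

2. Select for sequencing everything it leaves untyped, plus any calls you want confirmed.

3. Combine the four pan-HA-SIV pairs, which target avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. Each 25 µL one-step RT-PCR takes 5 pmol per primer, with SuperScript III and Platinum Taq. Include positive and no-template controls.

4. Use the pool's own programme. Hold at 48°C for 30 min and 94°C for 2 min. Run 45 cycles of 94°C for 30 s, 55°C for 30 s and 68°C for 40 s, then hold at 68°C for 2 min.

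5. Clean up the 180–230 bp products, ligate indexed adapters and sequence. Trim the primers and compare the reads, which span the cleavage site, with references for each lineage.

6. Report untyped positives by district alongside the lineage counts. A single call does not exclude a second lineage in that pig.

With Sanger reading, the pool wins back around two thirds of the universal set's losses, though seldom beyond Cq 30. To learn how your own primers and instrument behave, first take about eight swabs below Cq 28, covering your local lineages, through both reactions, each with its own cycling. Your universal set is acceptable if nearly all of them read reliably and no lineage is missing. Unless it passes that pilot, run the survey on the pool.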